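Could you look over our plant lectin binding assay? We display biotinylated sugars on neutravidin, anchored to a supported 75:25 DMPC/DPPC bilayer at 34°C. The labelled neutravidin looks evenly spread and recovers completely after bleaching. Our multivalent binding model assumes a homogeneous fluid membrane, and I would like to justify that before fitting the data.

Image the bilayer by atomic force microscopy at 34°C, first bare and then an hour after adding your usual neutravidin dose. Just above melting, attaching this protein can apparently produce gel patches below optical resolution. Anchors bypass them, so complete recovery proves only that the fluid is connected.

Also compare diffusion with identically coated DMPC at that temperature. New patches and consistently slower diffusion would undermine your model, in which case use more DMPC. The evidence for gel is indirect, so check that the patches vanish on warming and return on cooling.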